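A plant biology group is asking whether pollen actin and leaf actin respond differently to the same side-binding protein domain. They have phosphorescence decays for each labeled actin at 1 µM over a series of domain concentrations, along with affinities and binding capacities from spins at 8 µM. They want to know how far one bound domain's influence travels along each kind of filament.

First measure binding to both actins at 1 µM, across the full series, with the spectroscopy's label, stabilizer, buffer and temperature. Pelleting 320 µl provides the actin formerly contained in 40 µl.

The reason follows from the signal's origin. Wobble within a cone leaves a final-to-initial anisotropy ratio r∞/r0 = [cosθ(1 + cosθ)/2]², hence θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. With v randomly bound domains per protomer, each influencing n protomers, the untouched fraction is approximately

f = (θ − θsat)/(θ0 − θsat) = (1 − v)^n,

where θ0 and θsat describe bare and saturated filaments. Thus n ≈ −ln(f)/v at sparse coverage, and any occupancy error passes straight into n.

Apparent constants from 8 µM could hold for one pairing yet overstate the other's binding, perhaps twofold, inventing a tissue difference. Accounting for depletion is necessary but removes an error of the opposite sign. Support for this risk is slim and comes from other proteins, so compare your measured and extrapolated occupancies.

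Fit using measured v, require clear curvature before claiming propagation, and report n separately from θ0 − θsat.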